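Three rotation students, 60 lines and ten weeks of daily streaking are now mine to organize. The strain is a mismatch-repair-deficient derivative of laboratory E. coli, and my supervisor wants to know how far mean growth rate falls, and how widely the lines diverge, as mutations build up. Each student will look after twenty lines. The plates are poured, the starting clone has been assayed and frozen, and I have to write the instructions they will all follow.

If I just write "pick a random colony," each student will settle on a favorite place to touch it. Someone who prefers centers will tend to breed slower, more stress-resistant lines than someone who skims edges. That would shift our mean and inflate the spread. Making everyone touch the same place would only give us a shared bias.

My instructions must therefore remove the choice of place. The students will mark the dish before streaking and, 24 hours later, find the nearest isolated colony. They will loop up every bit of it, fringe included, vortex it in 1 mL of sterile phosphate-buffered saline until smooth, and streak from the liquid immediately. I'll work out a suitable dilution first and watch everyone's technique.

Weekly dilution plates will tell me the live cells per colony, N, so I can put results on a generation scale at about log₂N per day.

I can't predict how much picking habits would matter in this mutator without running center and edge controls. Even with mixing, I should expect beneficial mutations to be over-represented, perhaps by a fifth to a third, though that depends on the model and could approach twofold.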